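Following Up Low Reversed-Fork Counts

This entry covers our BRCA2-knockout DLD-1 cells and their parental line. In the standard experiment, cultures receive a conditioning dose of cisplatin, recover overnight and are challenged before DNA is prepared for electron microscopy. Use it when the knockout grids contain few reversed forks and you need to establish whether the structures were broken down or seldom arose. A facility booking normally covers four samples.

A reversed-fork count reflects both formation and survival, and mirin may change both. It protects regressed arms, but it also suppresses detectable gaps and may shift repriming forks toward reversal. Rescue alone therefore cannot identify the cause. Steps 1 and 2 matter most.

1. Run fibers under the microscopy treatments, because they measure degradation independently. Label with IdU for 20 minutes and with CldU plus cisplatin for 60 minutes. Measure IdU segments on fibers carrying both colors. Include unconditioned, challenged knockouts, where mirin-sensitive shortening of about 30% shows that the assay works.

2. Book knockout and parental cells, each with challenge alone and with conditioning plus challenge, all without mirin. Parental cells protect reversed forks, so a decline there indicates reduced formation. Their adaptation is weaker, so repeat enough to resolve several percentage points.

3. Record internal single-stranded gaps on daughter arms in every sample, leaving out junction gaps. Repriming leaves gaps behind the fork and can roughly double the gapped fraction. Confirm them by S1 nuclease shortening of fibers. If mirin lowers this fraction in any additional samples, its action extends beyond arm protection.

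4. Manipulate PRIMPOL to test causation. If repriming is responsible, depletion should restore degradation in conditioned knockouts, while overexpression in parental cells should add gaps and lower reversal.

5. Read the assays together, since none is decisive alone. Conclude in favor of degradation when mirin corrects both short tracts and low reversal. Favor suppressed formation when tracts are intact, gaps increase and parental reversal declines, even if mirin restores reversed forks. With only reversal counts in the presence and absence of mirin, write "mirin-sensitive" and assign no mechanism.

6. State the limits. Fibers cannot exclude short resection, and these expectations come from few cell lines, so run every control in ours. Redirection remains hypothetical, as mirin might simply keep gaps from enlarging enough to be seen.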